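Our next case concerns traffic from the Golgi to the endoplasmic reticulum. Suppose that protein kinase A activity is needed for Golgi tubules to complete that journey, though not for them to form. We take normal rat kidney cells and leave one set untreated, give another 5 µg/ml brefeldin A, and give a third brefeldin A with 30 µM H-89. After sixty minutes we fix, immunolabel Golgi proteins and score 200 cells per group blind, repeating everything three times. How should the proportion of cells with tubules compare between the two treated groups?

What I see at sixty minutes will depend on how quickly tubules form and how quickly they disappear. Brefeldin A produces Golgi tubules within minutes, and in these cells they normally merge with the endoplasmic reticulum well before an hour. If formation continues but completion is blocked, tubules should still be present when those in the brefeldin-only cells have gone.

I need to ask what else H-89 does. It can inhibit protein kinase C, but its inhibition constant is roughly 30 µM for that enzyme, against roughly 0.05 µM for protein kinase A. Competition from millimolar cellular ATP weakens both effects, so substantial protein kinase C inhibition is unlikely here. Effects on more sensitive kinases, such as ROCK, and on ER export are more credible. They limit what the drug proves about mechanism, but would have to prevent tubule formation to overturn this prediction.

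Brefeldin A also tubulates endosomes and the trans-Golgi network, which could add background in both treated groups. Antibodies to Golgi stack proteins should largely avoid that. The solvents should do little at ordinary dilutions, which leaves washing, fixation and permeabilisation. Cold buffer can depolymerise microtubules, and fixation and detergent can fragment thin tubules. However, erasing the difference would require losing nearly every recognisable tubule in most positive cells, which is unlikely with ordinary warm aldehyde fixation.

Under the stated hypothesis, I expect a much higher proportion of cells with tubules after brefeldin A plus H-89. Brefeldin A alone should leave few, with Golgi enzymes dispersed through the ER and matrix proteins largely in puncta, while untreated cells should retain their ribbons. That result would fit the proposed role for protein kinase A, and an independent inhibitor such as PKI would strengthen the attribution.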